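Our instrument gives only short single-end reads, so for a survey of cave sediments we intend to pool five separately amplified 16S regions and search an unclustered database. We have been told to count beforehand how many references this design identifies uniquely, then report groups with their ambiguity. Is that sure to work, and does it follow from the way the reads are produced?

It reliably tells you which references your design can separate with error-free reads. It does not make the others separable.

A reference produces data only where primers bind and reads extend. Its signature is therefore the set of stretches read across regions. Equal signatures predict equal data, so only their combined abundance can be fitted. Added regions split these groups substantially, yet six spanning about 80% of the gene leave only around 40% of unclustered Greengenes entries unique. Your design needs its own figure.

To obtain it, reproduce the process computationally. Expand entries with up to three ambiguous bases, discard those with more, and deduplicate. Simulate PCR with at most two mismatches per primer, truncate to your reads, and count unshared signatures as you add each region.

For samples, assign reads by primer, match references and fit all regions jointly. Candidates with within-group shares p have entropy H = −Σ p ln p, so k equal candidates give exp(H) = k.

Choose your regions from the count, and report each sediment group with its abundance and exp(H).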